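Seeing a nearly bare electron microscope grid, one might decide that the protein vimentin assembles poorly with zinc. It actually forms thick bundles, plainly visible by light microscopy on an unwashed slide. They probably fail to stick to the grid or are blotted away.

A faint western blot band from mutant worms invites a similar mistake. The spin that clears a detergent-free homogenate also removes membranes, so a protein that has shifted into that fraction appears scarce. Each method reports only what survives preparation, and loss gets read as absence.

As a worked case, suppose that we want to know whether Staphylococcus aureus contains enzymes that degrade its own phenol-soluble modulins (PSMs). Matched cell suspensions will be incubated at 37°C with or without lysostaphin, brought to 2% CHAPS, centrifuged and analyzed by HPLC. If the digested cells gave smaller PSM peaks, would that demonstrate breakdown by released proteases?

Disappearance is again being judged after a separation, which removes undamaged molecules if they travel with the rejected material. The PSMs stand where the bundles and the worm protein stood, and the clearing spin is their possible exit. Since only one suspension is broken open, the loss need not be equal, and it could be credited wrongly to proteases.

Smaller peaks are expected, because lysis before CHAPS recovers less PSM than an intact-cell wash. Adsorption to released proteins or lipids is a possible, untested explanation, so the result would not establish degradation. Re-extract the debris with 6 M guanidine hydrochloride, which may recover peptide that has merely sedimented, and measure recovery of a known spike added to each preparation before centrifugation. Take the surface value from the intact cells, and do not read the cleared lysate as all the PSM that remains.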